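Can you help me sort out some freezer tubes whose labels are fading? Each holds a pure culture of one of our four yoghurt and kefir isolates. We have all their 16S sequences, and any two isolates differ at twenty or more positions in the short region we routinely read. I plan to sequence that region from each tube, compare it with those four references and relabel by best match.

A hasty best match names one entry when several are identical over the bases read. That happens widely in unclustered databases, even with six 16S regions combined. Your tubes, however, have only four possible identities, and all four differ at twenty or more positions that you read. No two candidates share a signature, so the best match answers your question.

Extract DNA from each culture, amplify and sequence your routine region, and align the trimmed read to the four references. Write the matching isolate's name on each tube.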